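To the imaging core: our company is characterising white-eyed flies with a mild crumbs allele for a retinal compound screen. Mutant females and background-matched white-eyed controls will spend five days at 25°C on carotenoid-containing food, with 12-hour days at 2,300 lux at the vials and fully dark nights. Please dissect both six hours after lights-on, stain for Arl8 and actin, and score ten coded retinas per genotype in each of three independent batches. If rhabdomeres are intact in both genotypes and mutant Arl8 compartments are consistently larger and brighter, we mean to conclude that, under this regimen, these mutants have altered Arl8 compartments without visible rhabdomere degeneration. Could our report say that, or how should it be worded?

My first thought is the light, because white-eyed flies lack screening pigment and crumbs mutants are vulnerable to light-induced degeneration. Five days at 2,300 lux could stress these retinas even with dark nights. But the controls share the eye colour and exposure, and the conclusion applies only if rhabdomeres prove intact. If light helps produce the Arl8 difference, the words "under this regimen" already allow for that.

Could I be looking at ordinary daily membrane turnover? Arl8 marks lysosomal compartments, whose appearance can follow light-driven rhodopsin traffic. Both genotypes are dissected six hours after lights-on, though, so sampling time is matched. Carotenoid deprivation could reduce rhodopsin and mask degeneration, but this food supplies carotenoids, and the matched background limits unrelated genetic differences.

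Then I wonder about the measurement. Brighter objects can look larger at a fixed threshold, so size and intensity are not wholly independent evidence. That would matter for a claim about lysosomal volume or function, whereas "altered Arl8 compartments" holds either way. Staining variation or scorer expectation is unlikely to favour the mutants consistently across three independent batches of ten coded retinas per genotype.

Actin staining could miss ultrastructural damage, and degeneration might begin later. Still, it shows rhabdomere loss and distortion well, and the sentence claims only that none is visible under these conditions. It does not say the Arl8 change precedes or causes degeneration.

Yes, if the results come out as described, I am confident the report can say it as proposed: under this regimen, these mutants have altered Arl8 compartments without visible rhabdomere degeneration.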